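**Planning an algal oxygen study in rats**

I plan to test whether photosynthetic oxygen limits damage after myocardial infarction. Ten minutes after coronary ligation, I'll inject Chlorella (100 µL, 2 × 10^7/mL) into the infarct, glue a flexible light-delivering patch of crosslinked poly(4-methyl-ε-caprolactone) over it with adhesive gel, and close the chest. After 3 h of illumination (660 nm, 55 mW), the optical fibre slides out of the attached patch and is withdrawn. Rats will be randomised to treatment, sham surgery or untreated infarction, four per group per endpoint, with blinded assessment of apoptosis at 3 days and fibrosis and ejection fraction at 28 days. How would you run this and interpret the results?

Add infarcted controls before running this, because your three groups can test the whole treatment but cannot attribute a benefit to photosynthesis. Include an illuminated patch with vehicle injection, and algae plus patch kept dark, matching anaesthesia and fibre withdrawal.

The attached patch can mechanically support the ventricular wall and limit remodelling, red light may itself protect ischaemic muscle, and algae can alter inflammation. Any of these could improve your endpoints without supplying oxygen.

Four rats per group is thin given infarct variability, so plan roughly eight to ten, refined by a power calculation. Credit photosynthesis only if lit algae outperform both added controls, ideally with a measured rise in tissue oxygen.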